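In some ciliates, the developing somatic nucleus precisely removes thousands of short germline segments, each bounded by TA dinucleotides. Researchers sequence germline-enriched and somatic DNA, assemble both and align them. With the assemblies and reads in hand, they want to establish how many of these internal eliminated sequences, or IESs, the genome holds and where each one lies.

These data arise through two operations. First, the cell removes each IES and keeps one of its two boundary TAs. Then an aligner represents the missing DNA as gaps. Gaps correspond to elements only when enough retained sequence lies between them to anchor the alignment. With a spacer of just a few bases, one long gap scores better than two shorter ones.

At such a site, the cell has kept two TAs and the spacer. A single deletion between the outer boundaries keeps only one TA, so it generally fails to match the somatic sequence, and both elements vanish from the catalogue. The procedure follows from this.

1. Most elements are isolated, so realign every insertion, try all equivalent gap placements, and accept those explained by one TA-bounded deletion. Save the failures, because merged pairs end up there.
2. Germline reads stop aligning at pairs too, so independently find somatic positions with excess alignment ends. Leave TA out of the criteria and use it as a check, since nearly all sites should have one.
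3. Compare the lists. For read-only sites, fetch the rejected insertion or assemble the local reads.
4. A pair leaves TA, spacer and TA at the somatic junction, so search for that same stretch within each unexplained germline segment. Try spacers from one base up to the shortest spacing the aligner reliably resolves.
5. Accept two IESs when both are TA-bounded, both reach the minimum size among confident calls, their lengths sum to the net insertion, and their removal restores the somatic sequence exactly. Flag sites with several solutions.
6. Short matches arise easily in AT-rich DNA, so require reads across the spacer and outer junctions.

The first pass probably misses a few percent of IESs, but the share due to pairs is unknown and splitting has not been benchmarked. Check by amplifying and sequencing some discordant sites from independent DNA. Nested elements leave no junction of their own and need separate evidence, such as excision intermediates.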